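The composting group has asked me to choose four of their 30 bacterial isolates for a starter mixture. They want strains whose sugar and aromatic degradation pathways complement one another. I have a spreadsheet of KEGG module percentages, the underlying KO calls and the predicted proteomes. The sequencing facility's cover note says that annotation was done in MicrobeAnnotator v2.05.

The software named in that cover note changes how I read the percentages. It treats any match as an annotation when the KOfam profile has no bit score cutoff. Picking straight from the spreadsheet, I might choose a strain for a pathway completed by a meaningless match.

I will ask for the facility's KOfam metadata, identify the KOs lacking numeric cutoffs, and drop them from all 30 isolates. That is the essential repair. To reinstate a hit, I would require at least the lowest score that the profile gives its own building sequences. Otherwise, pathways relying on it count as unassessed.

Next I will retain calls meeting established cutoffs and search the unassigned proteins again. Hits qualify at an e-value of 1e-5 or below and at least 50% of the cutoff, and any disagreement over the KO leaves the protein unassigned.

I will rank strains on recalculated modules, taking the accepted hit with the smallest e-value per protein. Recovered enzymes might prefer related substrates, so the finalists should get growth tests.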